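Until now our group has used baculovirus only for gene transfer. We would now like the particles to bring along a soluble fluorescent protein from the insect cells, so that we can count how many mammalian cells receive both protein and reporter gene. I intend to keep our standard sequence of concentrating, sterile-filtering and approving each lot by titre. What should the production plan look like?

Your sequence needs one important change, which is to stop filtering after concentration. With passively loaded fluorescent protein, as established for mCherry, that step severely reduces delivery to mammalian cells while barely touching the reporter titre. You would approve lots that transfer genes well and protein poorly, and so find too few cells receiving protein.

Begin with a 10-minute clarification at 4,000 × g. Do your only filtration next, through 0.45 µm PVDF, while the supernatant is still dilute. Collect the virus at 80,000 × g for 90 minutes, and add 1 mL of ice-cold sterile PBS, pH 7.4, per pellet from 35–38 mL. Resuspend and dispense it in the cabinet with sterile equipment, as cleanliness now depends on your technique.

Add protein delivery to your lot approval too. For mCherry cargo and an eGFP reporter, that means flow cytometry at their respective peaks of 4–8 hours and 24 hours. Keep your old procedure for DNA-only lots, and dispense the protein-carrying lots straight after resuspension, unfiltered.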